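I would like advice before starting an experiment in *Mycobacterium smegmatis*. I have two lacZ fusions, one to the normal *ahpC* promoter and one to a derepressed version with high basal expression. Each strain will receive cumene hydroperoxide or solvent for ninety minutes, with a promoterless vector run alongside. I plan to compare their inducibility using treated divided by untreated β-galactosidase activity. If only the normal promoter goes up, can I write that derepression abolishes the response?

In *M. smegmatis* treated with cumene hydroperoxide, β-galactosidase activity from the *ahpC* promoter understates what the mRNA does. The normal promoter still gives a rise in activity, but the derepressed one gives a slight dip while its lacZ mRNA edges upward. The pattern you describe would therefore not show that the response is abolished, and your solvent and promoterless controls would not warn you.

The oxidant might inactivate the enzyme, or slower translation and a large stock of old enzyme might hide new transcription. You can choose the right readout without settling that.

1. Divide an extract of untreated, LacZ-expressing cells. Incubate the portions for ninety minutes with your dose of oxidant or with solvent, and assay them beside oxidant-only blanks. If activity drops, use mRNA at that dose.
2. Grow at least three independent cultures of each strain and split them into treated and control flasks. Collect RNA from every flask. If the extract kept its activity, collect enzyme samples from those flasks too, because an extract says nothing about making new enzyme.
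3. Run quantitative RT-PCR for lacZ and a reference transcript that is unchanged by treatment. Include reactions without reverse transcriptase to detect DNA.
4. Calculate ΔCt as the lacZ threshold cycle minus the reference threshold cycle. Provided amplification is close to perfectly efficient, fold change equals 2^(ΔCt control − ΔCt treated).
5. For each strain, compare this with the fold change in background-subtracted activity per milligram of protein. Agreement counts only if the scatter is small enough to expose a difference you care about, which matters especially for the derepressed strain's small response.

A clear rise in activity is enough to call the normal promoter inducible. To compare the sizes of the two responses, plan on mRNA, and base your sentence about derepression on those values.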